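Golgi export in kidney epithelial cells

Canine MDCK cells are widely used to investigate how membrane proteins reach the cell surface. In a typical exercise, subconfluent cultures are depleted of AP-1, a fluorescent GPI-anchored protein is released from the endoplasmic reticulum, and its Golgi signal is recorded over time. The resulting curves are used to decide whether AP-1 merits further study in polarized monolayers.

A normal curve cannot exclude AP-1, since microtubule-dependent tubules may remove cargo that was never sorted. Measure control and depleted cultures both untreated and in 10 µM nocodazole, maintained from four hours before release. Confirm stack dispersal and continued control export. If the depleted-to-control ratio of exit time constants grows in nocodazole, suspect a bypass. In untreated cultures, also inspect tubules for cargoes that usually travel apart. This behaviour is known mainly from HeLa cells, so both checks matter here. The drug tests only microtubule-independent export, leaving AP-1's normal share unmeasured.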